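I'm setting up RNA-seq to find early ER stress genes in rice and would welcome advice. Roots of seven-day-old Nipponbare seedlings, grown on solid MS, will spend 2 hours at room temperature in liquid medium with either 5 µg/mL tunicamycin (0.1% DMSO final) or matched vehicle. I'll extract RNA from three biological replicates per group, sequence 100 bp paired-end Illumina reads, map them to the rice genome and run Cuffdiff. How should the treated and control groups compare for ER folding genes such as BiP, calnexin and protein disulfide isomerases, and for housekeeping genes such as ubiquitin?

BiP, calnexin and several protein disulfide isomerases should be higher in the treated roots, while ubiquitin and similar housekeeping genes should stay about the same. As a rough expectation, responsive folding genes will rise twofold to severalfold, with stress-inducible BiP paralogues rising much more from their low baselines. Not every family member will respond.

Tunicamycin blocks N-linked glycosylation, so newly made proteins misfold in the ER. This activates IRE1-dependent splicing of OsbZIP50 mRNA and the membrane-bound factors OsbZIP39 and OsbZIP60, which induce folding genes. Two hours is enough to see this early response, before widespread damage disturbs housekeeping expression.

DMSO can affect transcription, but to distort this comparison it would have to strongly trigger or suppress the ER stress response, which is unlikely at 0.1% for two hours. Both groups also receive the same solvent and the same transfer to liquid, so those effects largely cancel.

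In Cuffdiff, select genes by q < 0.05 and a preset fold change, using BiP induction as your check that the treatment worked.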